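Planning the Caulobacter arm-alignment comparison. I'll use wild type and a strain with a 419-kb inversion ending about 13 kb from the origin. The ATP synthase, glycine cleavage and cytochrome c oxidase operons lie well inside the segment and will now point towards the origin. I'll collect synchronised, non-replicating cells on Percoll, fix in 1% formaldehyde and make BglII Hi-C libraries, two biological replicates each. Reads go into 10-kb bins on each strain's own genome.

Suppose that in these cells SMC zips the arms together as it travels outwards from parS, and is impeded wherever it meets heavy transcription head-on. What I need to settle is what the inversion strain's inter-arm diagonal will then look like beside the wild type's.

The main parS sites lie roughly 8 kb from the origin, so they stay outside the inversion and SMC should load as usual. In the wild type, it then travels in the same direction as transcription of these operons. After inversion, it will meet their polymerases head-on within the first 430 kb or so of one arm. With no replication under way, forks will not contribute.

Could the inversion silence the operons and remove the obstacle? They lie well inside the segment, so their promoters and regulatory sequences move with them intact. They also remain origin-proximal, at one copy per cell, and supply core metabolic functions. Modest expression changes are possible, but there is no reason to expect a shutdown, so they should still be heavily transcribed.

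SMC should therefore slow or fall off within the inverted segment. Because alignment requires progress along both arms, an obstacle on one is enough to reduce contacts between them. Mapping each strain to its own genome keeps the rearrangement itself from producing a false pattern.

The wild type should show a clear secondary diagonal running out from parS. The inversion strain's should be weaker and fade sooner, with contacts best preserved close to parS and reduced from the head-on operons outwards. Any remaining trace may bend where the unimpeded arm advances faster, while the main diagonal should look broadly similar in both strains.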